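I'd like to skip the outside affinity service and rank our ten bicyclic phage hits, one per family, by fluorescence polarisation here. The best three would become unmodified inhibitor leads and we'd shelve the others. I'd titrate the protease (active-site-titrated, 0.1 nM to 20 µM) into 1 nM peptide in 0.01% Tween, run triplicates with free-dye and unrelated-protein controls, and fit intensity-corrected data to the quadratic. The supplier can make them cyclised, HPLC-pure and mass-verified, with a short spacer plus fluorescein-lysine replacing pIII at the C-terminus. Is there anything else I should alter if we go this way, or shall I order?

With 1 nM peptide and protease running from 0.1 nM to 20 µM, I can cover affinities from around a nanomolar to several micromolar. The quadratic handles depletion, active-site titration fixes the functional concentration, and Tween limits losses to plastic. A peptide of about 2 kDa binding a protease of perhaps 30 kDa should give a usable polarisation change. I expect good numbers for the labelled molecules.

The molecules going forward are unmodified, though. Fluorescein, lysine and spacer add roughly 600 Da, nearly a third of the peptide's mass, including a broad aromatic surface and negative charge. Putting them where pIII sat makes steric obstruction unlikely, since that position already tolerated a whole protein. It does not exclude new contacts between the dye and the protease, which a short spacer keeps close together.

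How much would that matter? A tenfold affinity change takes only 1.4 kcal/mol, within reach of one hydrophobic or electrostatic contact. Hits surviving the same selection may well lie within tenfold of each other, with third and fourth place much closer. Ten different families will probably hold their C-termini in different positions, so I cannot assume that the dye's contribution cancels. Free dye could show no binding yet contribute once tethered at millimolar effective concentration, and an unrelated protein lacks the relevant surface. The risk is a precise ranking that shelves a better family.

There is also a more direct measurement close at hand. A lab that can titrate this protease's active sites can very likely follow substrate cleavage on the same plate reader. That needs no peptide label, uses far less enzyme than titrations to 20 µM, and distinguishes inhibitors from peptides that merely bind.

I would skip the outside service but change the order to the ten unlabelled, cyclised peptides, in the form intended as leads. Rank them by inhibition constant against a chromogenic or fluorogenic substrate, using a tight-binding fit where potency approaches the enzyme concentration, and take the best three from that.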